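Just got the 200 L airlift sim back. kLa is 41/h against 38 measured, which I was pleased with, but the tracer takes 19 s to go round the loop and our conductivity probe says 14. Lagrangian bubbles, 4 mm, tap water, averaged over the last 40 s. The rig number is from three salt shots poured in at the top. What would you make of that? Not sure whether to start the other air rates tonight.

I'd hold the sweep and use tonight for one diagnostic run. The simulated loop is probably too slow, and kLa won't reveal that, since slower liquid holds more gas in the riser and can even raise it.

First make the comparison like for like. Release the tracer where you pour, read it at the probe position, and use the spacing between successive peaks in both. First arrival flatters the rig, because poured brine has momentum and sinks. Also check that downcomer velocity is flat over those 40 s, which cover only two laps. If it's still climbing, just run longer.

If your bubbles are grouped into parcels, check the force scaling next. M-Star's default third-law coupling exponent of 0.5 makes ten bubbles push like three. If yours is below 1, rerun tonight with it at 1, or with individual bubbles.

If the gap survives, compare riser and downcomer holdup separately, using manometers on the rig, because their difference drives the loop. If the simulated difference is as large or larger, you probably have too much resistance. Check the clearances and the liquid level above the draft tube, then refine to roughly 15 cells across the narrowest passage. If the difference is too small, look for excess bubbles carried into the downcomer, and check that your drag law gives a rise velocity near 0.24 m/s.

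If the coupling is fine and you have no manometer readings, make tonight's run the finer grid. Once you're within about 10%, start the other rates and average over at least five laps.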